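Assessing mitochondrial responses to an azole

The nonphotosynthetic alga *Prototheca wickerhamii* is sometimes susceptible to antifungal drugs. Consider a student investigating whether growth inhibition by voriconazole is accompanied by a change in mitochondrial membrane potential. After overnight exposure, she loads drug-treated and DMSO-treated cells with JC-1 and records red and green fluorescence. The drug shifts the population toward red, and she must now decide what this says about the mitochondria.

A fluorescence ratio measures potential only if it responds properly to a known disturbance. Ordinarily, depolarization reduces red JC-1 aggregates relative to green monomers, so a red shift suggests hyperpolarization. In *P. wickerhamii*, however, a red shift can follow exposure to CCCP, which should collapse the potential. How widely this occurs, and why, remain unsettled.

The student should therefore repeat the experiment with a CCCP concentration series, identical staining throughout, and dye-free samples for background subtraction. For every replicate, she computes

F = (red/green in the test sample)/(red/green in DMSO).

The CCCP value governs everything else. Only when it lies clearly below 1 does the conventional scale gain provisional support, and a directional claim then needs a second probe with its own successful uncoupler control. Otherwise, the drug's effect indicates at most a possible mitochondrial perturbation of unknown direction.

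Resemblance to CCCP does not prove depolarization, since dye uptake, efflux or aggregation might drive both signals. Nor does further replication settle the matter, because a misleading response can be highly reproducible.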